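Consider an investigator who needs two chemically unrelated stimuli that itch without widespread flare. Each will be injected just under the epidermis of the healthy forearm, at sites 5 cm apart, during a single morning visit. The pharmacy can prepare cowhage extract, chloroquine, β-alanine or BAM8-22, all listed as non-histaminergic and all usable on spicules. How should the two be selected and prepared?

The list classifies substances without regard to where they will be put. Yet a compound that spares a pathway when applied at the surface may engage it when introduced further in, so a shared category is no assurance.

The pathway at issue is the mechano-insensitive C-fibre, and the tempting choice is cowhage. Its near absence of flare holds only for spicules. Injected extract, probably by reaching deeper endings, reddens ten or more square centimetres, and would defeat the purpose of the visit. Injected chloroquine also flares, with pain and little itch.

The remaining two are known to stay local after injection. Select β-alanine at 100 mM (8.9 mg/mL) and BAM8-22 at about 20 µM (0.04 mg/mL), keeping the latter low because it can release histamine. Dissolve each in synthetic interstitial fluid at pH 7.4, pilot both against vehicle, and give 50 µL per site, at least 10 minutes apart.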